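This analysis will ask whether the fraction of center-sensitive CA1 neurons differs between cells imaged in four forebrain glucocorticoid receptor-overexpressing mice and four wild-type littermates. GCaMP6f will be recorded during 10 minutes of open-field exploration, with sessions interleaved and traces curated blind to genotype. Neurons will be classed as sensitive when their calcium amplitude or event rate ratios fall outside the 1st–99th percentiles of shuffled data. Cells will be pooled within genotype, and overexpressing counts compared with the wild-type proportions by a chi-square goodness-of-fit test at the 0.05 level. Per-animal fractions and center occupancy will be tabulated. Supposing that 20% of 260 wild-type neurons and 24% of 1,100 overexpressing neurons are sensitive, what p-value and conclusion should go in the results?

The results should give p ≈ 0.17 from a two-sample comparison and conclude that no genotype difference was demonstrated. The planned goodness-of-fit test would give p ≈ 0.0009, but that value is misleading and the test should be replaced.

The goodness-of-fit test treats the wild-type 20% as exactly known. It expects 220 sensitive cells among 1,100, finds 264, and returns a chi-square of 11.0 on one degree of freedom. That would be reasonable if the reference sample were much larger than the test sample. Here it is about four times smaller. The wild-type estimate, 52 of 260 cells, has a standard error of about 2.5 percentage points, compared with about 1.3 for the overexpressing estimate. The test therefore discards the larger source of uncertainty.

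A 2 × 2 contingency test of 52/260 against 264/1,100 includes both sources and gives a chi-square of about 1.9 without continuity correction, or p ≈ 0.17. The difference is 4 percentage points, with an approximate 95% confidence interval of −1.5 to +9.5.

Even this calculation treats neurons as independent, although cells from one mouse share its behavior and imaging quality, and genotype is a property of the animal. Allowing for that will usually widen the interval. The main inference should use the tabulated per-animal fractions, four against four, or a mixed logistic model with mouse as a random effect. Its p-value cannot be calculated from the pooled totals.

The text should read: "Center-sensitive neurons made up 24% of overexpressing cells and 20% of wild-type cells, a difference that was not significant (pooled 2 × 2 chi-square = 1.9, p = 0.17)." The animal-level analysis and the reason for changing tests should accompany it. A modest increase remains compatible with these data, so the genotypes should not be described as equivalent.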